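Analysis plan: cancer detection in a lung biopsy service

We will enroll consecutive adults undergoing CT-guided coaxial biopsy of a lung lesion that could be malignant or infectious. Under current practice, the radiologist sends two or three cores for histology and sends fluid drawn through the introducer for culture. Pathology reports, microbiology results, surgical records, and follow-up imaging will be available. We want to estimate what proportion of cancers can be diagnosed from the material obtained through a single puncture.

An estimate based on histology alone would understate what one puncture can detect, because tumor cells in the cultured fluid are never examined. Aspirates are less sensitive than cores, but they can succeed where cores fail.

We will therefore divide every aspirate, drawn after coring and just before introducer withdrawal. Microbiology will receive agreed volumes, sterile and unfixed. The remainder will go into formalin for a cell block, regardless of core appearance.

Each specimen will be reported separately, and malignancy in either will make the procedure positive. Final diagnoses will rest on surgery, repeat biopsy, microbiology, or about two years of follow-up. A positive culture alone will not exclude cancer.

With N confirmed cancers, C detected by cores, and B detected only by cell block, we will calculate:

- Core sensitivity = C/N
- Combined sensitivity = (C + B)/N
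- Added yield = B/N

Inadequate specimens from cancers will count as misses. We anticipate roughly half as many missed cancers, but support is retrospective and mainly concerns solid lesions, so ground-glass lesions will be reported separately.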